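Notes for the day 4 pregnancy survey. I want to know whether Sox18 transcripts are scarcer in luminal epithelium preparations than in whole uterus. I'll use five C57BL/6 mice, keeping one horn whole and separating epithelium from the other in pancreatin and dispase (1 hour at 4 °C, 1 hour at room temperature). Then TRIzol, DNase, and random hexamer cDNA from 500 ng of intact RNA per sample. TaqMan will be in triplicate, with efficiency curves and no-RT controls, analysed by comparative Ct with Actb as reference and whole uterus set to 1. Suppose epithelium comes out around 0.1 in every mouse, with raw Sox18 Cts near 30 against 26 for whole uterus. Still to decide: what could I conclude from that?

My first question is whether Actb could create this difference, since epithelium and muscle-rich whole uterus need not express it equally. To produce a ratio of 0.1 by itself, Actb would have to be about ten times more abundant in the epithelial RNA. But with equal RNA inputs, the raw Sox18 Cts already differ by four cycles, or roughly sixteenfold. The normalised result corresponds to 3.3 cycles, implying that Actb comes up only about 0.7 cycles later in epithelium. That roughly 1.6-fold difference slightly understates the depletion and cannot explain it.

I also notice that only the epithelium spends two hours in enzymes, during which a short-lived transcript could decay while the RNA still looks intact. Little turnover should occur at 4 °C, so a tenfold loss would need a half-life of about 18 minutes at room temperature, without replacement. That seems unlikely, although a smaller shift is possible. Sox18 is also mainly endothelial, so leaving the vascular stroma and myometrium behind readily explains the result.

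Provided the efficiency curves and no-RT controls are satisfactory, I could conclude that Sox18 transcripts are roughly tenfold scarcer, relative to Actb, in day 4 luminal epithelium preparations than in paired whole uterus, with most uterine Sox18 lying outside that epithelium. I could not conclude that epithelial cells themselves express the remainder, because a little vascular carryover could give a Ct of 30. If that distinction mattered, I would measure Pecam1 or Cdh5 in the same cDNA or use in situ hybridisation.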